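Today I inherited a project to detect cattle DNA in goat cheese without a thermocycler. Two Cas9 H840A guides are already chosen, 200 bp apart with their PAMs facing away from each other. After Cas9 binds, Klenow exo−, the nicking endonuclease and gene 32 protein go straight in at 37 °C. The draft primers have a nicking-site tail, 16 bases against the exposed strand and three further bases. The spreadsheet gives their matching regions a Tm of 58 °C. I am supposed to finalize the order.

That 58 °C describes binding to the original cattle DNA, but exponential growth also requires binding to the strand made from the other primer. When I sketch that strand, it ends at the near edge of the opposite protospacer, because the Cas9 sitting there apparently does not yield to Klenow. Just three bases of my draft primer could pair with it. They will not hold at 37 °C, especially with gene 32 protein present, so I would expect linear copying at best.

I will leave the tails and the 16-base segments alone, since the flap Tm has little influence. The spreadsheet needs a new column containing only the 3′ bases that lie between the two protospacers. I will lengthen that stretch along the target until its nearest-neighbor Tm is over 50 °C for both primers. This should bring each to roughly 30–40 matching bases in total.

The stalled polymerase is inferred rather than observed, so I will also order a shorter and a longer pair as a check. I will compare them using a mid-amplicon probe and a no-Cas9 control.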